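A total is only as complete as the range of forms that the detector accepts. When peptides crosslinked to RNA are identified by mass, a search allowing one phosphate per nucleotide can omit the most abundant class, which has two, possibly from breakdown of longer remnants. Nothing warns the analyst that those peptides were there.

**Worked case**

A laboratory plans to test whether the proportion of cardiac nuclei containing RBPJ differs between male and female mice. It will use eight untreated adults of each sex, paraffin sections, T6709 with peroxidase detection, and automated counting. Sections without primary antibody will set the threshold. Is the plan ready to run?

Like the search settings, the clone decides which molecules count, and omitting the primary cannot reveal those it misses. If resting RBPJ escapes detection, both proportions will be too low, and a sex difference in signalling could be reported as one in expression.

The antibody choice needs revising. In sections, T6709 apparently tracks Notch activation and can leave unstressed adult heart nearly unstained despite its RBPJ. Counts should come from a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4, initially at 1:300 overnight at 4°C following pH 9 retrieval. Since the evidence across laboratories is inconsistent, first compare the clones on serial sections from each sex, including injured heart as a positive control for T6709.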